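Magnetically labelled water seeps into the fluid surrounding the brain. Blood-flow scans are usually analysed as though that fluid gave no signal, so its contribution is assigned to nearby grey matter, whose flow comes out too high.

Similarly, people's memories of dot positions drift toward certain parts of a picture. A model with a preset number of attracting points can merge and misplace those regions. In both cases, something decided beforehand distorts whatever remains adjustable.

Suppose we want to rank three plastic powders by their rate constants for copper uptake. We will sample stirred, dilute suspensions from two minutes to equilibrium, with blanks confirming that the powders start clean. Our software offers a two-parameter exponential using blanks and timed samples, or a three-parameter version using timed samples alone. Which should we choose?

The first option fixes the intercept at zero, much as the scan fixes the fluid signal, and allows one process, much as the memory model allows only so many points. Yet plastics often begin with a rapid diffusion transient. The rate constant absorbs it, by a different amount for each powder.

Choose the second, q = qe − (qe − q0)exp(−kt). Forcing the curve through zero can exaggerate k about tenfold and invert the ranking despite a respectable fit. Leave out the blanks' (0,0), because q0 represents fast early uptake and that point restores much of the bias. Better still, model the transient explicitly if the early samples resolve it.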